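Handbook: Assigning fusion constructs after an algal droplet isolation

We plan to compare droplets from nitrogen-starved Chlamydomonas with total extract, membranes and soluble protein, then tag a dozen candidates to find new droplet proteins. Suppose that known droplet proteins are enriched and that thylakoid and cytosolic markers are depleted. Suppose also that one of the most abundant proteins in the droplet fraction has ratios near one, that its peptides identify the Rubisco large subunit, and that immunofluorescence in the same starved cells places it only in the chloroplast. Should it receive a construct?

Most people would first set this protein aside as a contaminant, and here they would be right. The steps below record the grounds for doing so.

1. Confirm that the fractions separate. Compare the expected droplet proteins and the compartment markers with each control, because a preparation in which nothing separates needs repeating. In this case the droplet proteins rise and the thylakoid and cytosolic markers fall, so the preparation is usable.

2. Look at the identity of any abundant protein before rejecting it on its ratio. The major lipid droplet protein of Lobosphaera incisa is plentiful in the droplet fraction and essentially unenriched, yet its fluorescent fusion targets droplets in tobacco pollen tubes. High abundance can therefore justify a localization test, especially when a protein resembles known droplet coats. Rubisco is a carbon-fixing enzyme with no such resemblance.

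3. Ask whether its location is still an open question. Abundance only earns a protein a test, and the purpose of that test is to see where it goes. Here, imaging in the same cells under the same conditions already places the protein solely in the chloroplast. This is the deciding fact, and it is more direct evidence than a fusion expressed in a foreign host would supply.

4. Record the exclusion with its evidence. Enter the Rubisco large subunit as chloroplast carryover and attach the images, so that a later reader can see that the decision rests on its observed location.

5. Allocate the constructs as usual. A reasonable starting choice is to favor abundant proteins that are also enriched or coat-like, with a few places for abundant proteins whose location remains open. Image each fusion against a neutral lipid stain, since counts alone do not establish targeting.

Keep this preparation, set Rubisco aside, and give all twelve constructs to other candidates.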